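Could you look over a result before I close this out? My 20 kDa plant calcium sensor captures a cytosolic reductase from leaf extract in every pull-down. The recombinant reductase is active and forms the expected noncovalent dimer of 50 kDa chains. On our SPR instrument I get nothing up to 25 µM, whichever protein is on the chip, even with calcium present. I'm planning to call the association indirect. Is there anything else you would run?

Please test single reductase subunits first. Your sensor may recognize the face where the chains meet. Leaf extract could contain unpaired chains, but both SPR arrangements presented assembled dimers.

Use light amine coupling to attach about 600 RU of reductase, so that most dimers are held by one chain. Apply 10 mM glycine at pH 3 for 30–60 seconds, then restore running buffer. Work toward pH 2 only if necessary.

The essential check is that the immobilized signal settles near 300 RU. A smaller drop could mean surviving dimers, double tethers or dissociation during coupling, and would leave another negative unresolved.

Now repeat the sensor series from 0.05 to 25 µM with calcium. One site per chain predicts a maximum of 300 × 20/50 = 120 RU. Unrelated proteins should ignore this surface, and your sensor should ignore an unrelated acid-treated protein.

Keep the hit if binding is specific and rises with concentration, and drop it if the halved surface stays blank. Precedent is limited to one pair, so I can't give you odds.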